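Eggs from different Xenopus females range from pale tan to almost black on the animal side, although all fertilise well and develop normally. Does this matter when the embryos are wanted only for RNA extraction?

No, it doesn't matter. Pigmentation varies naturally between females, and since yours all fertilise and develop normally, pale and dark embryos are equally good for RNA.

Extract as usual, for example with about ten embryos per millilitre of TRIzol. Spinning the homogenate at 12,000 g for ten minutes at 4 °C before adding chloroform removes most of the pigment and debris. If the RNA is still tinted, clean it on a column, because melanin can inhibit reverse transcription and PCR.

Clutches do differ in gene expression whatever their colour, so compare treated embryos with sibling controls and use different females as biological replicates.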